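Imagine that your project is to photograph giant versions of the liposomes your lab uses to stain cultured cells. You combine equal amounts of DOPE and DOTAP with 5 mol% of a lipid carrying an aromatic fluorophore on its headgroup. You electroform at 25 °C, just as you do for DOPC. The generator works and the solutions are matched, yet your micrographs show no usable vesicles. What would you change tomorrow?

Many of you will suggest more voltage or more heat. What you need most is cold: three hours of electroformation at 3 ± 1 °C.

You learned to swell above the melting transition, but fluid lipids must also form separable sheets. At this concentration, your fluorophore helps determine the structure. From around room temperature, it encourages bridges between sheets, and warming adds more. Plasma cleaning and a stronger field will not suffice. Choose a temperature at which everything in the film, label included, is lamellar.

So dry your film on nitrogen-plasma-cleaned ITO, fill the chamber with 150 mM sucrose, and verify its temperature with a probe. Over successive cold runs, work upward from your DOPC amplitude. Let the product sink through osmotically matched glucose onto avidin-coated glass for half an hour at 20 °c, and count what lands. You can take your photographs at room temperature.

The bridges are a likely explanation rather than a proven cause. Whenever you change the label, test cold against ambient swelling with everything else fixed.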